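Barium chloride is meant to destroy muscle fibres so that we can watch stem cells awaken and rebuild them. It also kills some of those stem cells, and a generous injection kills more and delays division. Their normal performance is therefore underestimated. More generally, an exposure increased to guarantee a good preparation can injure the very cells we came to observe.

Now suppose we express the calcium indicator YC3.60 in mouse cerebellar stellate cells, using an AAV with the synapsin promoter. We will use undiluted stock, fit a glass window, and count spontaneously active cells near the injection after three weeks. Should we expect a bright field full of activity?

The long wait is our generous injection, since it is intended to guarantee signal while also prolonging exposure. The stellate cells occupy the stem cells' position. If they suffer, we will count too few and call the circuit quiet.

There is a specific reason to suspect this. With the related indicator D3cpv, these interneurons are bright by days 3–4 but usable only to about day 6, or day 12 with mannitol. That evidence is thin and the cause unknown, so YC3.60 could behave differently.

Before accepting three weeks, follow the same cells in pilot mice every two to three days from day 3, looking for beaded axons, swelling and disappearance. Check unimaged fields too, to distinguish light damage. Put your last recording two to three days before any change, and fit recovery and training ahead of it.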